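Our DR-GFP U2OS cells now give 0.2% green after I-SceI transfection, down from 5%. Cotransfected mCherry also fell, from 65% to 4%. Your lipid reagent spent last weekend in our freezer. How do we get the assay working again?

The frozen lipid is the likeliest cause, so replace it with a vial that has been kept at 4°C. Freezing can damage cationic lipid formulations, and adding more won't reliably compensate. Your mCherry fell about 16-fold and GFP 25-fold, so failed delivery explains essentially all of the loss, and the reporter is probably fine.

To confirm, compare the fresh and frozen vials side by side with the same cells and DNA. Use your previous conditions, or start with about 2.5 µg total DNA and 5 µL lipid per well of a six-well plate, at 70 to 80% confluence. Form the complexes in serum-free medium and include a well without I-SceI. Check mCherry the next day and measure GFP at 48 to 72 hours.

If fresh lipid also gives few red cells, try a new endotoxin-free plasmid prep, then test for mycoplasma and thaw an earlier passage. Electroporation works well in U2OS as a fallback. If red recovers but green doesn't, check the I-SceI plasmid first.

Repeat any experiments done with the frozen vial, since normalising to 4% transfection won't be reliable.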